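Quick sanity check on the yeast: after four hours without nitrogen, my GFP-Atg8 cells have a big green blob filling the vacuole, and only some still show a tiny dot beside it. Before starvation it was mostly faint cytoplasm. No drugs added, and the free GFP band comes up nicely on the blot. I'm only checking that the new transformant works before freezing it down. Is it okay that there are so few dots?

Yes, that's just what a working transformant should look like, so go ahead and freeze it.

The dot beside the vacuole is usually the phagophore assembly site, where autophagosomes form. Yeast generally have only one at a time, and it comes and goes over roughly ten minutes as each autophagosome is completed and delivered. A snapshot therefore catches it in only some cells, and others will have one outside the focal plane or lost in the glare of the vacuole.

The green vacuole is the accumulated result of four hours of delivery. Atg8 is degraded there, while GFP resists the proteases and lingers, which also gives you the free GFP band. Together with the faint cytoplasmic signal before starvation, that is good evidence that both the reporter and the pathway work.

To freeze it:

1. Grow a fresh, unstarved overnight culture from the colony you tested, keeping selection on if the reporter is on a plasmid.
2. Mix it with an equal volume of sterile 30 to 50% glycerol.
3. Store two vials at minus 80°C, and scrape from the frozen surface when you need cells.

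If you ever want to see more dots, take a short z-stack about 30 to 60 minutes into starvation, before the vacuole gets so bright.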